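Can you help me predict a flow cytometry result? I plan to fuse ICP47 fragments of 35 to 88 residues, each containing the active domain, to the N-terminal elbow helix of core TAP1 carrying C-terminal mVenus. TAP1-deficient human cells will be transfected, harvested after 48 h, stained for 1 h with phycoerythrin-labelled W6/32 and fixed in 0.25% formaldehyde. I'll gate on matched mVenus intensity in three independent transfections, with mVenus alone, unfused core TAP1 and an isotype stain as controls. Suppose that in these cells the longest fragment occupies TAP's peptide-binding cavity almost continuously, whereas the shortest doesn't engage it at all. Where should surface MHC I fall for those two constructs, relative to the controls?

I'll begin with what sets the two ends of the scale. W6/32 detects assembled MHC I, whose surface level depends largely on peptide delivery to the ER. Cells given mVenus alone should stain weakly, though above the isotype, because some MHC I acquires peptides independently of TAP. Core TAP1 can pair with and stabilise endogenous TAP2, restoring transport and raising staining substantially. It lacks its own N-terminal tapasin-binding domain, but so do both fusions, so that difference cancels.

What doesn't automatically cancel is the extra polypeptide on the elbow helix. Could attachment alone misfold or obstruct TAP and mimic inhibition? To change my prediction, it would have to remove most transport activity in the shortest construct. Yet this is the end where full-length TAP1 normally carries an entire membrane domain, and it lies on the cytosolic side, where a 35-residue extension should be readily accommodated. I could believe a modest penalty, but wholesale inactivation seems unlikely. Rescue by the shortest fusion would itself show that the junction is tolerated.

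I also wonder whether equal mVenus means equal amounts of transporter. It reports TAP1, including any that is unpaired, and endogenous TAP2 may limit the number of working complexes. However, the same ceiling applies to the unfused control and the fusions. Small differences in assembly should matter little beside nearly continuous blockade, and there is no functional endogenous TAP1 to supply an uninhibited pool. These cells also start with little surface MHC I, so I needn't wait for a large existing pool to decay.

I therefore expect the longest fusion to give low surface MHC I, at or slightly above mVenus alone and still above the isotype, with any brief escapes from inhibition allowing a little rescue. The shortest should give high surface MHC I, close to unfused core TAP1 in the same mVenus gate.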